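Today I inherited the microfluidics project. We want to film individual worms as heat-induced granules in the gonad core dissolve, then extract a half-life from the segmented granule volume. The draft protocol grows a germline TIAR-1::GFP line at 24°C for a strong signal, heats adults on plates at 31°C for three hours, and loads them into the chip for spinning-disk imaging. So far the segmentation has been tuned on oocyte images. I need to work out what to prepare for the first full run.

Before touching the chip, I need cores that contain granules at time zero. With worms raised at 24°C, I would expect over nine-tenths of my channels to hold animals without large ones. Any half-life would come from a few possibly unusual responders. The oocyte images offer no reassurance, since oocytes keep forming granules after warm growth, and a heat-shock reporter would miss the problem too.

So my cultures will live at 20°C from hatching until the heat treatment. If that costs me transgene expression, I will get endogenously tagged TIAR-1. I cannot count on an afternoon at 20°C to undo their history.

I will stage mid-L4s, allow 18–20 hours, heat as drafted, and load quickly, recording the delay. Filming should cover at least four hours. I also need new size thresholds from heated and unheated cores of the cooler cultures.

Little is known about why growth temperature matters or how widely the effect applies. I will put a few heated worms from each incubator on ordinary slides before committing a chip.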